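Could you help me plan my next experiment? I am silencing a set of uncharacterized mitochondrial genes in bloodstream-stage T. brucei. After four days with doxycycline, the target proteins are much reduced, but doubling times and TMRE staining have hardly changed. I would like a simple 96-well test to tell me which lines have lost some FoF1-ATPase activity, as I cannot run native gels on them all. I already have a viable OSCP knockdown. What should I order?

Oligomycin is the natural first purchase, but expect only about a halving of EC50 even with substantial depletion, so subtler defects may go unseen. Order carboxyatractyloside as well. It restricts ATP entry through the ADP/ATP carrier and can sensitize depleted cells at least tenfold. Published support is slim, so compare the drugs on your OSCP line first, allowing for millimolar carboxyatractyloside. If it separates better, screen with it, dividing each uninduced resazurin EC50 by the induced value. Save native gels and carrier blots for lines exceeding parental variation, since supply defects can score too.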